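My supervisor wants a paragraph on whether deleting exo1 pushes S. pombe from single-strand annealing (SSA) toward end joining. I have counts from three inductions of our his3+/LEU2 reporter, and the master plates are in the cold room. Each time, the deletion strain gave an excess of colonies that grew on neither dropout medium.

First I must sequence the reporter junction in those double negatives, taking 10–20 per strain from the masters, plus parental and Leu+ controls. They could hold perfectly rebuilt LEU2 despite not growing, and three inductions would just repeat that misreading. The fraction with the SSA sequence, f, gives SSA = (His− Leu+ + f × double negatives) / total, corrected for uninduced background. I'll write "end joining" only where I read such a junction. Delay needs its own test, so I'll track the product by qPCR alongside break formation.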